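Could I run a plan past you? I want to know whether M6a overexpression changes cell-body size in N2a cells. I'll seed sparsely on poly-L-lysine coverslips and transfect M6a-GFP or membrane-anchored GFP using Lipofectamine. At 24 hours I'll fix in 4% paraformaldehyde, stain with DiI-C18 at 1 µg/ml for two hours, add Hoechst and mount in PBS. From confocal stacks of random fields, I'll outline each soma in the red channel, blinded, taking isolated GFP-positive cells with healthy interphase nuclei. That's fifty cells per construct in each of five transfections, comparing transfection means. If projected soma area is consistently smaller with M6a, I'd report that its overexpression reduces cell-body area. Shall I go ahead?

The measurement depends on where the soma's edge appears, so I first wonder whether M6a could move that outline without changing the cell. M6a promotes filopodia, and a dense fringe could blur the boundary. Outlining in green would worry me because the two proteins may distribute differently, but DiI gives both groups an independent membrane label. Confocal stacks should separate the continuous body from thin protrusions, and any fringe included by mistake would tend to enlarge M6a cells, working against your proposed finding.

Could the stain itself mislead? DiI works in paraformaldehyde-fixed membranes, and you avoid the detergents and solvent-based mountants that would extract it. Transfer between touching cells matters little when you measure isolated ones. Fixation can shrink cells somewhat, but both groups are attached to the same coating and fixed alike, so I see little reason to expect a construct-specific artefact.

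Next I consider which cells get counted. Dying and mitotic cells round up, so a more toxic construct could produce smaller outlines in every transfection. Requiring healthy interphase nuclei removes much of that risk, while membrane-anchored GFP accounts for lipofection and some of the burden of expressing a membrane protein. Early stress could escape the nuclear check, but nothing here suggests that it would dominate.

Finally, a cell could cover less glass because it becomes taller or converts a spread margin into neurites, with no loss of volume. That would undermine a claim about growth or mass. Your claim concerns area, however, and either route would be a real reduction in the quantity you are measuring.

I would go ahead as planned. I am fairly confident that the risk of an artefactual decrease is low, and a consistent difference would support reporting that M6a overexpression reduces projected cell-body area in N2a cells at 24 hours.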